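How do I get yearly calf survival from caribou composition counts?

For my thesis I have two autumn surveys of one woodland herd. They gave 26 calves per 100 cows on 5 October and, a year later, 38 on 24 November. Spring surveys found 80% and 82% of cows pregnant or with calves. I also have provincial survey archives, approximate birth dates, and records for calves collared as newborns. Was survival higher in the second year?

You cannot tell until both ratios refer to the same date. Although calves keep dying, observed ratios can go up over autumn, possibly because cows with calves rejoin conspicuous groups last. Your 50-day gap could produce the entire difference.

1. From the archives, fit ratio = intercept + b × day of year + c × year, with a random herd intercept. Fit growth and decline periods separately, and check that date and year are not too closely correlated to separate.

2. Pick a reference day within the sampled range. Calculate adjusted ratio = observed ratio − b × (survey day − reference day). For 5 October, you are comparing 26 with 38 − 50b.

3. Recalculate at both confidence limits of b, even if its interval spans zero, and include each survey's sampling error. If these together could close the gap, write that a survival change is not established.

4. If the archives prove unusable, try rises per 30 days of about 10 calves per 100 cows for growth (range 5 to 14) and 1.5 for decline (−1 to 4). These rest on observational evidence from one region, so treat them only as scenarios for autumn counts with incomplete detection.

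5. Divide each adjusted ratio, expressed per cow, by its spring proportion. Your first year gives 0.26/0.80, or about 0.33. Carry the uncertainty through. This assumes negligible cow mortality, and overlooking barren cows in spring pushes the estimate down.

6. Estimate collared calves' survival to the same reference day. Later-born calves tend to fare worse, so catching only early ones flatters survival. Fit a Cox model with collaring date as a proxy for birth date, predict survival for each birth date, and weight by the herd's birth-date distribution.

Expect only partial agreement between the two estimates, with collars tending to read higher where they conflict.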